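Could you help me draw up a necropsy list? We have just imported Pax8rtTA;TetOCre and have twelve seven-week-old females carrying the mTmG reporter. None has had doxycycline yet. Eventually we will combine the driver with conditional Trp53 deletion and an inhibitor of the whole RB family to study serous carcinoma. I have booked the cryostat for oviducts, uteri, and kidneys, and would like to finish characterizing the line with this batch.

Add thymus and ovary. Your list follows the promoter, but it also needs to follow where the mutations could cause disease. This line can have a perfectly quiet oviduct while recombining thymic epithelium with no drug present. Once the RB family is disabled, the thymus can grow enough to be fatal within roughly two months.

1. Give six females 2 mg/mL doxycycline in their water for two weeks, and never expose the other six.
2. Harvest all five organs from everyone at the same age. The unexposed thymi are your most informative samples.
3. Stain thymic sections for EpCAM, and divide GFP-positive epithelial cells by total epithelial cells. Whole-organ readings mostly reflect thymocytes.
4. Assess organs individually. Expect drug-dependent oviduct labeling, an unlabeled ovarian surface, and thymic labeling in both groups. Published evidence is limited, so your own counts matter.
5. If thymi are labeled, follow a small treated and untreated cohort of the cancer genotype, checking breathing, thymus weight, and histology against Cre-negative littermates. Normal thymus size in reporter mice does not establish safety.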